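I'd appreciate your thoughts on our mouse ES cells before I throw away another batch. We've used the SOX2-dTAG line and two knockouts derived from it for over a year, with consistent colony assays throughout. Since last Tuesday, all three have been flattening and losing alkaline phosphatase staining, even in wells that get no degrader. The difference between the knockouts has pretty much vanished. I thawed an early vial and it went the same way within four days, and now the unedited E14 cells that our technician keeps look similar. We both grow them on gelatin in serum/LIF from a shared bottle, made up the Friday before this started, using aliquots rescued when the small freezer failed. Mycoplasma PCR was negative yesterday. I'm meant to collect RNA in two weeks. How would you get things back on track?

Your shared medium is the likely culprit, most probably because the LIF lost activity when the freezer failed. That would explain why unedited cells and an early vial also differentiate, masking the knockout differences. Damaged serum or another rescued supplement comes next, followed by a mixing error such as omitted LIF or 2-mercaptoethanol.

- Make fresh medium today with new LIF at 1,000 U/mL, 0.1 mM 2-mercaptoethanol and supplements that avoided that freezer. Keep your usual serum lot if possible.
- Plate healthy E14 cells in old medium, old medium plus new LIF, and entirely fresh medium. Compare morphology and alkaline phosphatase after four or five days. Rescue by LIF identifies the problem, while rescue only by fresh medium implicates another ingredient.
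- Meanwhile, thaw all three lines into fresh medium, keeping backup vials frozen, and feed daily. Avoid using the flattened cultures for RNA, since recovery may select unrepresentative cells.
- If fresh medium also fails, borrow working medium and gelatin, and check incubator CO2 and temperature.

Two weeks is tight but feasible. Allow three passages, check Nanog and Oct4, and confirm SOX2 degradation. Start a colony assay at the second passage to see whether the knockout difference returns. I wouldn't add 2i, because it changes the transcriptome and would compromise comparison with your earlier work.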